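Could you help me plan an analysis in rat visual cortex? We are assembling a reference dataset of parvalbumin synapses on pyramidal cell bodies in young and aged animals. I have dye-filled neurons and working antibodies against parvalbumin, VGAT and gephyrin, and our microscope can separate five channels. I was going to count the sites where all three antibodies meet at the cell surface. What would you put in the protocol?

Use your spare channel for GABA-A receptor α1. Define a synapse as a parvalbumin/VGAT bouton with receptor between it and the filled soma, then note gephyrin independently. In mouse neocortex, roughly a quarter of somatic inhibitory synapses, sometimes a third, lack detectable gephyrin. Your proposed rule could therefore miss smaller terminals and mistake an age-related scaffold change for synapse loss. Results conflict across laboratories, and rat visual cortex needs its own calibration, so examine gephyrin-negative contacts at both ages by serial electron microscopy or array tomography.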